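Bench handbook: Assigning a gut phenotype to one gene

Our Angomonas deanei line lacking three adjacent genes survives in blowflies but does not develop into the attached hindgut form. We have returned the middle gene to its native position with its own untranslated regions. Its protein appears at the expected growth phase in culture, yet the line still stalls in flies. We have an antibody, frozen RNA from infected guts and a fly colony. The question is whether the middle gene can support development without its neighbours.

Most people would run RT-PCR on the gut RNA and, finding transcript, declare the gene insufficient. However, regulation is largely post-transcriptional, so protein can still be missing in flies. How often this happens is unknown, so check your line.

1. Infect flies in parallel with wild type, deletion, single-gene and whole-locus lines. Preserve the locus's order and spacing, because reassembled genes may not rescue.
2. Dissect hindguts when wild type expresses the protein. If expression starts before the lines diverge, sample then too, to help separate cause from consequence.
3. Stain gut-derived cells by immunofluorescence, beside cultured add-back cells at identical settings. This step matters most, and gut homogenate cannot replace the fly.
4. Take background from gut-derived deletion cells. Compare brightness and fraction positive within morphological stages, since stage mixtures differ.
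5. Call the gene insufficient only if its protein matches the rescuing whole-locus line in stage, location and level.
6. Otherwise, report sufficiency as unresolved. Absence from a normally expressing stage implicates the construct. If that stage never appears, absence could cause or follow the arrest.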